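Muscle staining in zebrafish larvae is meant to reveal steroid damage. Resting larvae can look unharmed, however, probably because they move too little to tear fragile fibres. Warming them briefly to provoke swimming brings the damage out.

Comparing a mutant mould with its parent should reveal which products need the missing regulator, LaeA. Rich medium masks some dependencies that lean medium exposes, perhaps by opening a bypass. Both tests underestimate a defect by being too gentle.

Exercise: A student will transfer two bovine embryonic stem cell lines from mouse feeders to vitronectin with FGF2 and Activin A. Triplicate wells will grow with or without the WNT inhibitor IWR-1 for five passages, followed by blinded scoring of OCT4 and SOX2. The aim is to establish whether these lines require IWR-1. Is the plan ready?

Solution: Feeder-free culture corresponds to rest or rich medium, because the feeders probably provide the WNT that makes inhibition necessary. The student risks reporting "not required" for cells that were never challenged.

The plan needs more arms. These cells need IWR-1 on feeders but can keep both markers without it on vitronectin, although laboratories report mixed outcomes and each line must be checked. Cross 2.5 µM IWR-1 or none with 3 µM CHIR99021, a WNT activator, or none. Add withdrawal on feeders. Expect marker loss there and with the activator alone, and report the requirement separately for each environment.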